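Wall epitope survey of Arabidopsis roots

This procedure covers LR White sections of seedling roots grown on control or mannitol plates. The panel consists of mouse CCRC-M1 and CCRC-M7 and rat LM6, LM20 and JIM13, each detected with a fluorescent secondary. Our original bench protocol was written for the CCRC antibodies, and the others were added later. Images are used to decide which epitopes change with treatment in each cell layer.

The usual shortcut is to run the whole panel in the CCRC buffer, but its 500 mM NaCl can leave LM and JIM labeling weak or uneven. The mouse antibodies still look good, so the loss is easily blamed on the anti-rat secondary or the roots.

1. Prepare two bottles of 10 mM potassium phosphate, pH 7.2. Add NaCl at 29.2 g/L (500 mM) for CCRC and 5.84 g/L (100 mM) for LM and JIM.
2. Mount sections for the two groups on different slides, so that their washes cannot mix.
3. Block and incubate with primaries normally, preferably in the matching buffer. Matching at this stage is only a precaution.
4. **Take every LM and JIM buffer wash, and the anti-rat secondary diluent, from the 100 mM bottle.** Bound primary is exposed to the diluent for the entire secondary incubation, so changing the washes alone leaves a long soak in high salt. Use the 500 mM bottle for CCRC slides.
5. Keep each antibody in the same buffer for treated and control roots, and record it. Otherwise a buffer difference could pass for a treatment effect.
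6. If a rat antibody is faint, label replicate adjacent sections at both concentrations with identical lots, dilutions, times and exposure. Include known positive tissue in each to test the reagents, and no-primary sections to reveal added background.
7. Act on the comparison. Specific recovery at 100 mM means the high-salt labeling needs repeating. Weak positive tissue in both buffers calls for checking the secondary and primary. Faint roots beside bright positive tissue at 100 mM indicate few accessible epitopes, although the polymer may be present in masked or modified form.

The 100 mM figure is a working value from a single laboratory, and neither the size nor the mechanism of the effect is established. Step 6 shows whether a given antibody is affected. Protocols that already work in ordinary PBS or TBS need no change.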